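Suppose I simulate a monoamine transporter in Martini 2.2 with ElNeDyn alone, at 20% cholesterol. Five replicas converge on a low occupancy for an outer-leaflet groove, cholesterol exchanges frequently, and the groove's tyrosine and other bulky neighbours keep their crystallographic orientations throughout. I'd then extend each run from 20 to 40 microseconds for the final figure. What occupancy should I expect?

A low reading from a pocket held only by its framework can mislead, because a movable wall may have closed it in every run. In these transporters, a core-facing tyrosine can swing into the lipid and alter cholesterol binding without upsetting the backbone. An artificial flip of that kind calls for a restraint throughout production.

However, that error needs a side chain to leave its proper orientation, and yours stay where the atomistic structure puts them. The groove you are sampling is intact.

Expect much the same low occupancy, with somewhat smaller uncertainty. Extend the runs with the network alone, add no side-chain restraints, and report the groove as weakly binding in this model.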